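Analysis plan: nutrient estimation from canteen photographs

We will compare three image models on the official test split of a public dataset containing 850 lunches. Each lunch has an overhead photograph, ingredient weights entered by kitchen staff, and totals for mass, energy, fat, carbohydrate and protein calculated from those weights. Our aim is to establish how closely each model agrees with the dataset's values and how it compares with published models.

Every total descends from hand-entered weights, so one extra zero on a sauce carries into all the nutrients it supplies. Gross slips in under 1% of lunches could raise mean absolute error (MAE) substantially and widen agreement limits severalfold. Scoring straight away might therefore mainly measure the kitchen's record keeping.

Before viewing predictions, we will tabulate quartiles, standard deviations and extremes for each target and split, looking for physically impossible lunches. We will compare each ingredient with customary portions and reconcile ingredient sums with stated totals.

Flagged lunches will be checked against their photographs. Weights will be amended only on independent evidence, with all totals then recalculated. Real large meals will stay, irreparable records will leave the corrected set, and every decision will be logged.

Taking d as prediction minus reference, we will report MAE, MAE as a percentage of that version's reference mean, and Bland–Altman limits, mean(d) ± 1.96 × SD(d), for both original and corrected labels, with counts amended and excluded. Lunches that all three models miss will be inspected, but never removed for that reason alone.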